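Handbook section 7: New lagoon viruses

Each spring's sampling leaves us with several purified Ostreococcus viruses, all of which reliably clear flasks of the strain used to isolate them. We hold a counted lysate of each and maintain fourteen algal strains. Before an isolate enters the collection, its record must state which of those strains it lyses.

Run every strain in both liquid and soft agarose. On less susceptible hosts, flasks may miss something like half of the plate positives, though that is no correction factor.

1. Share lysate, starter cultures, light and temperature between formats, so that these cannot explain disagreements.
2. Embed exponentially growing cells in 0.15% agarose and spot 3 µl of lysate twice. On day seven, score clearing as strong, small or turbid, or absent, which keeps weak responses on record.
3. Mix 10^6 cells and 10^7 particles per ml of liquid. Plot infected/control fluorescence for fifteen days, because an endpoint can hide lysis followed by regrowth.
4. Calculate ln(final/initial particle concentration), since virus can multiply without visible lysis. Confirm rises by titration on the isolation host against a cell-free control.
5. Repeat conflicting pairs with diluted lysate. Concentrated spots might clear without replication, whereas discrete plaques indicate propagation.
6. Enter plate lysis, liquid lysis and virus production separately, because either format can miss a host. Mark repeatable conflicts "assay-dependent" and double negatives "no detected lysis".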